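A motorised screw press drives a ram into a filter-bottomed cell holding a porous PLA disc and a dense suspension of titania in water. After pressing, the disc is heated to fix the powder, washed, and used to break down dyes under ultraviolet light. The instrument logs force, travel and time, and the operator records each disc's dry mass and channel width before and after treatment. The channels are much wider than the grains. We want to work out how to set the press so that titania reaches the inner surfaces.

A force reading records resistance to the ram, whether that comes from suspension flowing through channels or from drained powder compacting outside them. Equal forces therefore need not mean equal filling.

For a stroke L at speed v, the time available for drainage is t = L/v. A 4 mm stroke lasts 120 seconds at 2 mm/min and 2 seconds at 120 mm/min. If a suspension of mass M contains solids of mass S and loses water of mass W, its solids fraction becomes S/(M − W). A longer stroke allows W to grow, and dense suspensions thicken steeply as that fraction rises. A slow ram can thus immobilise the feed before it enters, however small the grains. The procedure follows from this.

1. Find the yield load of a spare disc and set a target below it. Nominal pressure is force divided by bore area.
2. Cover the disc with suspension and advance at a constant 100–200 mm/min right up to the target, then stop. Partial dewatering is enough. Test overshoot on a spare, reducing the cutoff before reducing speed.
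3. Keep the powder cake around the disc to support it, and heat just above its calorimetric melting peak. For PLA melting at 150 °C, use 155 °C for 45 minutes. Longer heating narrows the channels.
4. Cool, sonicate in water for 30 minutes, and dry.
5. Compute coating fraction as mass gained over final mass. Each channel has two opposing walls, so estimate thickness as half its loss of width.
6. Section a disc and threshold electron micrographs to assess internal coverage.

The drainage argument is a hypothesis, and the speed range has only preliminary support from calcium carbonate on PLA. A filter drains differently from a narrow clearance, so repeat at increasing speeds with force and heating unchanged, and adopt one on the mass gain plateau. Sealed cells and dilute feeds may behave differently.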